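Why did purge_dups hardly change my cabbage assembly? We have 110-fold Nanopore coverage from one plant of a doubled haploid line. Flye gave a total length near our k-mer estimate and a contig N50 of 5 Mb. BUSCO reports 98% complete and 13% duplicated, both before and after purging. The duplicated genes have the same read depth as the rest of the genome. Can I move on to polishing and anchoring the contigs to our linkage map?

Yes, go ahead. Duplication that survives a purge is a concern when the sequenced individual is highly heterozygous. Its two versions of a locus can then assemble separately and interrupt contigs. The remedy in that case is to drop the reads belonging to flagged haplotigs, assemble afresh until none are flagged, and keep the round with the best mix of long contigs and few duplicates.

A doubled haploid, however, carries two essentially identical chromosome sets, so there are no divergent alleles to split your graph. Cabbage descends from an ancient genome triplication and retains many extra gene copies, which BUSCO counts as duplicated. Your depth measurements fit this reading, since separately assembled alleles would each receive about half the usual coverage. The agreement with the expected genome size fits too.

Keep all your reads, and do not tighten the purge to lower the score, as that could delete real genes. Polish the assembly, order and orient the contigs on the linkage map, and inspect any contig whose markers fall in different linkage groups.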